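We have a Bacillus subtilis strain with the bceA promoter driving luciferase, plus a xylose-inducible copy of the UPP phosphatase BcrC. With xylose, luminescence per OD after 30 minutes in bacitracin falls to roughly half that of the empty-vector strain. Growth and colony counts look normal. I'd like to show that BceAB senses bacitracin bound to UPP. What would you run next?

Test sensitivity, because excess BcrC can halve output nonspecifically even in healthy cells. Add a bcrC deletion, since accumulating UPP may be more revealing. Run full subinhibitory dose series, scale each strain from its minimum to its maximum, and fit y = 100/(1 + (EC50/dose)^h), where h is the slope. Repeat with mersacidin, which binds lipid II. A lower half-maximal dose (EC50) in the deletion for bacitracin alone supports UPP dependence, whereas lower plateaus for both drugs suggest a general effect. Experience elsewhere is mixed, so check that complementation reverses any shift.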